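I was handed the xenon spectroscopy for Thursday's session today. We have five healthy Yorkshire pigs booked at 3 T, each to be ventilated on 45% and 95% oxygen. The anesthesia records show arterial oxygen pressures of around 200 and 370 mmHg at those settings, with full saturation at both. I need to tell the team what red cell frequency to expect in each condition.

My instinct is to give one number, but that assumes the human rise with saturation and then a plateau. Pig shifts decrease with oxygenation, apparently even beyond saturation, so I need pressure as my predictor. Using 208.8 − 0.01 × (PaO₂ − 180), I get 208.6 and 206.9 ppm. The membrane peak should hold near 197, so I will look for a shrinking gap. That slope is only tentative. I will request a blood gas before every scan, repeat the first setting, and fit our own line against pressure.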